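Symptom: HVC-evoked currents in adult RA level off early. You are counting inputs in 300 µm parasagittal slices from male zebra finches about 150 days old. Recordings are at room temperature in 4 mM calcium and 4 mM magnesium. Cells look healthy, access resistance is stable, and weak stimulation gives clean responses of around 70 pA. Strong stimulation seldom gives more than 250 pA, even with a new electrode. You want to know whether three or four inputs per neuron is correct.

**Likely cause.** The blade may have cut through much of the tract. Under these conditions, expect well-preserved adult tissue to give very roughly 0.8 nA and ten or so inputs, with wide scatter. Ordinary single-fiber responses beneath a low ceiling suggest missing axons. Seeing HVC and RA at the same mediolateral level does not guarantee that the fibers between them stay in your slice.

**Main fix: change the cutting plane.**

1. Fit the vibratome with a platform sloping at about 26°.
2. Split the next brain down the midline.
3. Attach each hemisphere dorsal side down. Take this to mean cut face glued to the slope, with the top of the brain pointing downhill.
4. Slice at 300 µm, and pick the section with the fullest fiber bundle and widest RA (above 600 µm).

**Repeat the measurement.**

1. Block fast inhibition and hold at −70 mV.
2. Stimulate roughly 1 mm dorsal to RA. An array lets you search for the strongest pair without losing the cell.
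3. Obtain single-fiber size from successful sweeps at a failure rate of 25–75%.
4. Turn up the stimulus until tripling it changes nothing.
5. Divide that maximum by the mean single-fiber size for birds of the same age. Check it against 1/mean(single-fiber/maximum), forming each ratio within a cell.

**Confirm the diagnosis.** The recommended slope has only informal support. In a few birds, mount one half flat and the other sloped, keeping everything else equal. A higher ceiling with unchanged single-fiber size means you have saved more inputs. If the ceiling stays low, look for a reversed mount, then try somewhat steeper and shallower platforms.

**Cautions.** Do not pool the old and new slices, since differing preservation can pass for synapse elimination. Even improved counts are lower bounds that assume linear addition. This fix does not apply to LMAN responses, which call for coronal sections.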